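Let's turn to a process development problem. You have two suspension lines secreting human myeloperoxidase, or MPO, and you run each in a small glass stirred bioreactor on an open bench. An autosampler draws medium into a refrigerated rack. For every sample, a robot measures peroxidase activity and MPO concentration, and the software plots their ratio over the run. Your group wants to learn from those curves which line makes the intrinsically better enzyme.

Think about where that protein was before it reached the cold rack. It spent hours among living cells in illuminated medium, and both make hydrogen peroxide. Peroxide ruins MPO permanently, yet the antibody still recognizes it. Your lines suffer to different degrees, so the better enzyme may give the lower curve. No refrigerator undoes that.

So the step that matters most is putting catalase in the vessel. Use complete medium, cover the glass, and exchange for fresh medium with catalase every 24 hours. How much? Begin around 0.5 micromolar, but that isn't an established optimum, so test it in your reactors. Find a single dose beyond which neither line's ratio improves. Keep a run of each without catalase, and an untransfected culture with it. If you pool daily harvests, pool them identically.

As samples come off, give them 50 nanomolar catalase and 1 millimolar PMSF, spin them, and freeze at minus eighty. Are they too dilute? Mix 7 milliliters with an equal volume of pH 7.3 buffer containing catalase, bind to 50 microliters of SP-Sepharose, wash with 200 millimolar sodium chloride, elute with 1 molar, and dialyze.

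Now, your robot can't just squirt TMB into these samples. Catalase would eat the peroxide the assay needs, and serum interferes too. Have it catch the MPO on high-binding plates coated with polyclonal antibody at 2 micrograms per milliliter, wash, and then develop for 30 to 45 minutes. That reaction can wreck antigen, so the ELISA gets its own wells. Make both curves from one purified MPO, roughly 4 to 250 nanograms per milliliter for activity and 0.5 to 30 for ELISA.

Finally, divide active by total and multiply by a hundred. Check that protected samples come near the standard. A gap that closes was peroxide damage. Only a gap remaining at saturating catalase points to the enzyme.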